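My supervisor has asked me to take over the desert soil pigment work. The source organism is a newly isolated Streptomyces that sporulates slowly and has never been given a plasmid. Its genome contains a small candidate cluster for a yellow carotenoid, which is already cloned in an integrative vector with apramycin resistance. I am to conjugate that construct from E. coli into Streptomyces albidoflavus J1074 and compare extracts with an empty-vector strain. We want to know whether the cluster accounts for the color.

My first thought is whether a new isolate means I should compare mating conditions. When an untried Streptomyces is receiving DNA, soy flour mannitol agar can give nothing even though another medium would work. In that position I'd include casein starch agar from day one and test a methylating donor too.

Here, though, the desert organism only supplied the genes. The recipient is J1074, a standard host that is routinely conjugated on soy flour mannitol. Where the insert came from gives me no reason to change the agar, so I'll use the ordinary procedure.

First, I'll put the construct and the empty vector separately into ET12567/pUZ8002. I'll grow both under selection to mid-log phase and wash them twice, so that antibiotics don't carry over onto the spores.

Next, I'll heat about 10⁸ J1074 spores per mating in broth at 50 °C for ten minutes. Once they cool, I'll add roughly 10⁸ donor cells and plate on soy flour mannitol with 10 mM MgCl₂. A third mating, using the donor with neither vector, should produce no resistant growth and will tell me whether selection is holding.

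The plates will spend about 16 hours at 30 °C. Then I'll overlay them with nalidixic acid and apramycin at our usual J1074 concentrations and return them to the incubator until colonies are ready to pick.

I'll streak several independent colonies from each vector mating onto selective plates to get rid of surviving E. coli. PCR across the integration junctions and within the insert will show whether they carry what I intended.

Finally, I'll grow the cluster and empty-vector clones side by side, extract them identically, and compare their chromatograms with the desert isolate's pigment. If we later decide to put DNA into the desert isolate itself, that will be the time to compare media and donors.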